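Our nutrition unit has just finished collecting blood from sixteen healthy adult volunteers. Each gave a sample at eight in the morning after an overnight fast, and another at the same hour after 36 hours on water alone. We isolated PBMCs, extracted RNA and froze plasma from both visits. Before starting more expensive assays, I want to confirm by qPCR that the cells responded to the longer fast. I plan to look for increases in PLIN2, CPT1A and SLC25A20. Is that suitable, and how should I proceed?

Yes, that panel is suitable. These PPARα targets become misleading in PBMCs from mice fasted for 24 hours, where Cpt1a and Slc25a20 do not clearly rise and Plin2 falls. Mouse work therefore relies on decreases in the SREBP-1 pathway genes Srebf1, Insig1 and Scd1. Your cells come from people, sampled after 36 hours against an overnight baseline, so the usual expectation applies: released fatty acids activate PPARα, and its targets go up.

1. Verify the fast using your stored plasma. Expect higher β-hydroxybutyrate and lower glucose and insulin at 36 hours.
2. Check RNA quality, and reverse transcribe equal amounts from both visits in the same batch.
3. Pilot a few pairs. The evidence is limited and results vary between laboratories, so confirm the directions and estimate their size in your own material. Check also that the primers amplify efficiently and that your reference genes are stable with fasting.
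4. Run the three targets and the references in technical replicates, keeping each volunteer's samples on one plate. Include controls without template and without reverse transcriptase.
5. Calculate ΔCt for every sample by subtracting the mean reference Ct from the target Ct.
6. Subtract each person's overnight ΔCt from their 36-hour ΔCt to obtain ΔΔCt. The fold change is 2^(−ΔΔCt).
7. Assess the paired ΔCt differences across all sixteen volunteers. Group fold changes above one for PLIN2, CPT1A and SLC25A20 confirm the response.
8. If the genes stay flat despite the expected plasma changes, review the length of the baseline fast, detection limits and cell composition.

If the panel rises, go ahead with your further assays. Describe the result as a response in bulk PBMCs, because this measurement cannot distinguish regulation within cells from changes in the mixture of cells.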